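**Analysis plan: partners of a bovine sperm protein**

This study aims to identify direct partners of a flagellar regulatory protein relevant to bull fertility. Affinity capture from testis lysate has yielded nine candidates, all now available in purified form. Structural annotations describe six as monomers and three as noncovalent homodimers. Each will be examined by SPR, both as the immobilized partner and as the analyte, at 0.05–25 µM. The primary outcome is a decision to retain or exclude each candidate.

Candidates showing specific, concentration-dependent binding will be retained. Monomers negative in both orientations will be excluded. Homodimers negative in both will undergo further testing, since neither orientation exposes an interface that may have been accessible on free subunits in lysate.

These dimers will be amine-coupled using light activation and low loading, with no prior acidic regeneration. We will apply 30–60 second pulses of 10 mM glycine, descending from pH 3 toward pH 2 and stopping at the gentlest effective condition. Dissociation will count as verified only when the immobilized response in running buffer stabilizes near 50% of its starting value. The bait titration will then be repeated.

A positive will be classified as monomer binding provided that unrelated analytes do not bind and bait does not bind an unrelated acid-treated protein. A negative will lead to exclusion only after verified dissociation. Otherwise, or if subunits unfold irreversibly, the candidate will be reported as unresolved.

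Because supporting evidence is limited, we assume no particular recovery rate. Folding and cellular relevance will require separate assessment.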